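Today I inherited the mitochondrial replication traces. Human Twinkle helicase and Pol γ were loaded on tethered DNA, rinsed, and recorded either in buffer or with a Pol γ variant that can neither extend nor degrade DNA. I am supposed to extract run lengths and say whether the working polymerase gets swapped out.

A run ends when the fork stops spontaneously or a newcomer displaces its polymerase. The variant could affect both, since it might bind and stabilize the helicase, even lengthening runs. Whether Twinkle behaves this way needs testing, so these two conditions won't settle it. I'll request active Pol γ at the same concentration and compare pause-free stretches. Equal lengthening would suggest stabilization, whereas shorter stretches with the variant would suggest exchange. Merely taking an already vacated primer cannot shorten runs relative to buffer, because those runs were over anyway.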